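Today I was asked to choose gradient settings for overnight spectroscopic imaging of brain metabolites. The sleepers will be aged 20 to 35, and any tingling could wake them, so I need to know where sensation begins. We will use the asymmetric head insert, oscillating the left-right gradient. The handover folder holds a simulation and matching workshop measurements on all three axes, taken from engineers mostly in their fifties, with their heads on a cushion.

The natural first move is to take a fifth off the workshop numbers. But nobody imaged those heads, and since shoulders block inward movement, any error probably ran outward. On a face-stimulating left-right axis, each centimeter outward might add around 20 mT/m. The engineers' ages would push the threshold up too. Together these could swallow my margin, whatever the simulation says.

So I need scanner time, left-right first, with 20–30 people as young as our sleepers. I'll place them fully into the overnight RF coil and read glabella offset from a localizer. Then I'll step up to first sensation at several rise times, noting where they feel it. That per-centimeter figure comes from a single design, so I'll get our own by repeating at 2 and 4 cm out.

Keeping nonresponders, I'll fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, with zero-to-peak rise time τ, amplitude G, and centered age and offset as φₖ. I'll solve for G at a low P for a fully inserted twenty-year-old, since the median would leave half of them tingling.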